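After a day under a wet film, bare stainless steel can yield very little of a virus that survives well on plastic. An antiviral coating judged against that steel may seem useless, however closely the replicates agree. When the reference has already spent most of the measurable range, repetition can't recover it.

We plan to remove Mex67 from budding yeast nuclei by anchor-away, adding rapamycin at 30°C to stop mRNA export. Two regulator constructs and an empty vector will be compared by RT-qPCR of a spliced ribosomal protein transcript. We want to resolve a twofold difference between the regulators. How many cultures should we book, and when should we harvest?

Both numbers depend on how much transcript survives in the rapamycin-treated empty-vector cells, our equivalent of the steel. If retention alone drives it near the detection limit, strong and weak regulators will converge, and extra cultures will merely make a false tie look convincing.

With heat-inactivated Mex67, the nuclear exosome can degrade trapped mature mRNA and obscure repression. Anchor-away also traps RNA, so the same is plausible, but this is an inference and published experience is mixed. A coating tester can switch to conditions where steel is inactive; we must keep the retention and protect the RNA.

1. Check empty-vector cells without rapamycin and at 15, 30, 60 and 120 minutes after adding it.
2. If spliced RNA becomes scarce, delete RRP6 in the anchor-away strain. Verify recovery, nuclear retention and repression by the unmodified regulator.
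3. Choose the earliest harvest with old mRNA largely cleared and ample spliced signal in the control.
4. Set the number of cultures from the variation in that strain at that time.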